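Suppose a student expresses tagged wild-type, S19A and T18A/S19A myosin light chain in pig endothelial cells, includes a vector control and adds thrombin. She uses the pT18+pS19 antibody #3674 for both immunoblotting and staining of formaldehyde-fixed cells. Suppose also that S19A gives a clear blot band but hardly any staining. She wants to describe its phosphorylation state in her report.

**1. Does either result reveal how many phosphates S19A carries?**

No. This mutant is still phosphorylated at T18, which suffices for #3674 binding on blots, although the antibody selects the di-phosphorylated form in native lysates. It barely stains S19A in fixed cells, so faint staining cannot exclude pT18.

**2. How should she find out?**

She should run all four lysates on Phos-tag gels and probe parallel blots with #3674 and a total-light-chain antibody. Unlike ordinary gels, these resolve zero, one and two phosphates from bottom to top. The vector lane marks endogenous protein. A one-phosphate S19A signal missing from the double mutant identifies pT18 alone.

**3. Given that result, what can she write?**

Asserting that the antibody mainly recognizes pT18 would go too far, because the substituted alanine might instead be what allows binding. Claiming that fixation hides the epitope would also present a guess as an explanation. She should write, "S19A was mono-phosphorylated at T18 and was detected by #3674 on blots, but barely stained in fixed cells."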